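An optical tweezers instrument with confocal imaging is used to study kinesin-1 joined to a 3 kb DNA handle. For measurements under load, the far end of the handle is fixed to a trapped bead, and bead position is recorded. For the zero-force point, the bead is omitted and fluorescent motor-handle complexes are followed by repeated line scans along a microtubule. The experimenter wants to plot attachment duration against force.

Question 1. What would most people use at zero force, and why can it mislead?

Answer. They would take the motor-handle duration as the intrinsic value, because drag is negligible. Yet the free handle slows diffusion, probably allowing a detached motor to rebind between scans. Joined runs may raise this point by roughly 35 to 50%.

Question 2. How should the point be checked?

Answer. Label handle and motor in different colors, and scan long enough to capture a doubled mean. Fit runs with and without handles using one minimum duration, bootstrap their ratio, and plot both means. For brief gaps and unchanged intrinsic detachment, the fraction of escapes rescued is p = 1 − τ_bare/τ_cargo. The evidence for rebinding is indirect, so see whether a shorter handle brings the means closer.

Question 3. Should the loaded durations be divided by the same ratio?

Answer. No. Under tension, recoil drags a detached motor backward, so detachments can be scored as slips. Only slips below the spatial detection limit remain hidden, and that limit should be stated.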